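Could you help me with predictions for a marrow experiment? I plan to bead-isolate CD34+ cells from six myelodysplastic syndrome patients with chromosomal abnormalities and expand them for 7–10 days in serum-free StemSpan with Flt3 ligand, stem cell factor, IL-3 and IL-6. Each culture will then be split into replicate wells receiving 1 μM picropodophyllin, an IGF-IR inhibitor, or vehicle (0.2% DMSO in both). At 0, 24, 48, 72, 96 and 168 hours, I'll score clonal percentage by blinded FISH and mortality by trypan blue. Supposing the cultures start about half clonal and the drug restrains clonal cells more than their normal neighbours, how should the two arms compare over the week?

The clonal percentage can drift without any drug, because MDS progenitors often grow less well in cytokine culture than the normal cells beside them. A fall from baseline alone would therefore say little about picropodophyllin. For drift to spoil your comparison, though, it would have to differ between arms for reasons unrelated to treatment, or remove nearly all the clone from the controls. You split each culture after expansion, match the DMSO and start with about half the cells clonal, so both arms share the drift and there is ample room for a difference to appear.

On your assumption, the treated wells should become progressively less clonal than their vehicle partners. The arms will match at time zero and may be hard to distinguish at 24 hours, since differences in growth and survival take time to change a population's composition. Separation should become more visible around 48–96 hours and will probably be greatest at 168 hours if the effect persists.

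The size depends on how selective the drug is. As a rough illustration, if vehicle wells stay at 50% and treatment halves the ratio of clonal to normal cells, treated wells will read 33%. A fourfold reduction would give 20%. Scoring 200 nuclei carries a 95% sampling margin of roughly seven percentage points per count, so changes of that size should be visible.

Trypan blue mortality will probably be higher with the drug, to the extent that it kills cells. If it mainly stops them dividing, the clonal percentage can fall with little extra death. Record viable cell totals from the same counts, and multiply by the FISH fractions to estimate how each population fared.

Compare the arms within each patient, treating the six patients as your biological replicates. Expect varying magnitudes but a common direction, with a smaller clonal share under picropodophyllin by the end of the week.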